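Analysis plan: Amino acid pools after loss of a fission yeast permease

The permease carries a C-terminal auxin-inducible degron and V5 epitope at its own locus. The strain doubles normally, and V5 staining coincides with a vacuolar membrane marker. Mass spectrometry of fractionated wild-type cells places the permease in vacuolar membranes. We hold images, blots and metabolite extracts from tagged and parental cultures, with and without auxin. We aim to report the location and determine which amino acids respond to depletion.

We will use the existing strain for both aims. A separate small-epitope strain is needed when a degron fusion is the only evidence of location, because the cassette can misroute a membrane protein without impairing growth. Here the staining agrees with fractionation of untagged protein, so we will report the permease as vacuolar. After confirming depletion on blots, we will calculate each amino acid's log fold change with auxin in tagged cells and subtract the corresponding parental change. We will also compare the untreated strains for baseline differences.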